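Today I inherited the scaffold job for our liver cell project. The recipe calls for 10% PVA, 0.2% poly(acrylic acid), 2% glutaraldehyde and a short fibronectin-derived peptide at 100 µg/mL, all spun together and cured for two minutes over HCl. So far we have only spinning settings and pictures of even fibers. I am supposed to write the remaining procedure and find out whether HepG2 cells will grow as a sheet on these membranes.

The peptide is only blended in, and nothing in this recipe secures it. My instinct would be to rinse off the acid, but water or medium would draw the peptide out over about a day. I would have handsome fibers that hold cells no better than plain PVA. Neither a heavier loading nor a 1 M HCl bath would save them. The first liquid has to be strong base.

I will cure promptly after spinning and store the membranes dry under vacuum. From there they go directly into 1 M NaOH for 12 hours at room temperature, with gloves and goggles for me. That retains the peptide without changing fiber diameter or pore size. Next I will wash with DMEM until the pH stays level with fresh DMEM, mount the pieces in eight-well plates, and give them 12 hours of ultraviolet light. After 6 hours in medium at 37 °C, each well gets 50,000 cells in 500 µL.

I want my own evidence of retention, so I need a batch with fluorescent peptide. I will read both membrane and liquid over 24 hours in water or NaOH, then move the treated pieces into water for another day, expecting little release. Dyes respond to pH, which means matched standards and a dye-only alkali control.

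My adhesion control must be peptide-free PVA that has also been through NaOH, because base alone can affect attachment. Roughly four cells in five settle loosely even on plain PVA, and growth rates barely separate the surfaces. I will therefore wait a few hours, shake at 50 rpm for 10 minutes, and count attached and floating cells across a loading series. Free peptide at 100 µg/mL should compete, and scrambled peptide should not. Sheets should form within two days.

I also need an extract toxicity test, with any aldehyde quench placed after the base. The mechanism is unknown, so I will not claim covalent bonding or assume retention for weeks.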